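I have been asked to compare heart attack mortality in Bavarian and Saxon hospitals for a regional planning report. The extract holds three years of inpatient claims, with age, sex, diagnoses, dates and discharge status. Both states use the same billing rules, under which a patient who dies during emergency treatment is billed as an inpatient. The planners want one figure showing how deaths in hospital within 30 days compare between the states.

An inpatient file contains only the people whom billing rules call inpatients. That matters when one system bills emergency department deaths as outpatient visits and the other bills them as stays. So many infarction deaths occur on the arrival day that the system recording them more completely looks worse. I would then have to restore the missing deaths or remove same-day stays on both sides.

Here, however, both states bill these deaths as inpatient stays. Someone who dies an hour after arriving is in my file whether that happens in Munich or Dresden. There is nothing to restore, and dropping same-day stays would only discard deaths that may reflect early care.

I will use the ordinary calculation. For each state, I will divide in-hospital deaths within 30 days by all inpatient infarction cases, treating transfers identically. I will standardize both rates to one age and sex distribution and report their ratio with a confidence interval. My covering note will say that a gap could reflect severity, coding or length of stay as well as treatment.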